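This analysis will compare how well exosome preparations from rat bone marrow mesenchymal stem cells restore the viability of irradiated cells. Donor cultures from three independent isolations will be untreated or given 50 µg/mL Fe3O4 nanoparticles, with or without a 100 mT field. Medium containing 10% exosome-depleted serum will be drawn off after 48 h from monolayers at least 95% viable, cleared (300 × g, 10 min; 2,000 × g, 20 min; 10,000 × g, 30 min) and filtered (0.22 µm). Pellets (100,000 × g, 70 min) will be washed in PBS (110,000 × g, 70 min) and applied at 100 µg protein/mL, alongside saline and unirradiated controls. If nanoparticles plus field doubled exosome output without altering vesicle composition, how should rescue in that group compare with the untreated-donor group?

The viability readout responds to the number or metabolism of surviving cells, and those cells receive a fixed 100 µg of pellet protein per mL. Twice as many identical vesicles gives you more preparation, but the same vesicles per microgram at comparable purity. Your dosing therefore cancels the yield advantage.

ER fragments or other debris could count as protein and affect the recipients. To distort the comparison, they would have to be abundant or potent, and differ between groups. With at least 95% viable donors, no cell disruption, three clearing spins and filtration, that is unlikely. Residual serum protein could also dilute the vesicles, although washing reduces it. As a rough illustration, if a fixed background made up 20% of the control pellet, doubling output would raise the vesicle dose by only 11%. Background would have to dominate for the dose to approach double.

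Carried-over Fe3O4 could affect cell metabolism or interfere with an optical readout. However, magnetite is dense and tends to aggregate in medium, so clearing and filtration should remove most of it. Very small, well-dispersed particles could persist, but nothing here suggests enough to change the result.

If the vesicles had no protective activity, I would expect all three preparations to sit near irradiated saline controls, perhaps with a small shared effect from co-isolated material. If the treatment failed to increase output, rescue would still match between donor groups, so this assay cannot tell you whether secretion rose.

Under your assumption, rescue should be about the same in the nanoparticle-plus-field and untreated-donor groups. The doubling would appear as roughly twice the particles or vesicle protein recovered per donor cell, giving you more doses of equal potency.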